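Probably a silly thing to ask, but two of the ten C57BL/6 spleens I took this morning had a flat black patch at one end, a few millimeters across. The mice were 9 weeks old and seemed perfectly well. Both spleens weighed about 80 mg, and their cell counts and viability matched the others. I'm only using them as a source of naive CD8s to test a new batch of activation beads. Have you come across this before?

That sounds like splenic melanosis, a well-known, harmless finding in C57BL/6 and other darkly pigmented mice. Melanin-containing cells sit in the capsule and trabeculae, typically making a flat black patch at one end of the spleen. It turns up in healthy young animals, and two in ten is unremarkable. The main lookalikes are a small hemorrhage or an infarct, but those tend to be dark red or purple when fresh. With normal weights, counts and viability, I'd use both spleens, and there's no need to trim the patches off or send them for histology.

For the bead test, I'd set it up like this:

1. Pool the spleens you need and isolate naive CD8s by negative selection, so every condition gets the same starting cells. Aim for at least 90% CD8+ CD44lo CD62Lhi.
2. Plate about 80,000 cells per well of a 96-well plate in 200 microliters of complete RPMI with 50 micromolar 2-mercaptoethanol and around 30 U/ml IL-2. Label with CellTrace Violet first if you want to follow division.
3. Run the new beads beside the old batch, if you have any left, in triplicate with a no-bead control. For Dynabeads-style CD3/CD28 beads, one bead per cell is usual. Include one bead per two and per four cells as well, since a weak batch shows up best below saturation.
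4. Read CD69 and CD25 at about 24 hours, then division at 72 hours. With a good batch, most cells should be activated by the next day and have divided several times by day three.

Resuspend the bead stocks thoroughly just before pipetting, because they settle fast enough to make identical batches look different. At harvest, pipette the cultures well before using the magnet, or you'll lose the most activated cells along with the beads.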